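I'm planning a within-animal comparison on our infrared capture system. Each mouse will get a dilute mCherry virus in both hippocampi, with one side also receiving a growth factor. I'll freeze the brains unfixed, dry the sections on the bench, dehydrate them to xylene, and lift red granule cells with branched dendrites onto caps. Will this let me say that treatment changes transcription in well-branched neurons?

No, because I won't see the cells I mean to pick. Soluble mCherry, like GFP, vanishes from fresh-frozen mouse brain after air-drying, ethanol and xylene. The direct transmembrane fusions eNpHR3.0-YFP and ChR2-YFP still outline granule cell somata and dendrites.

If somata were enough, I'd first pilot my reporter with fresh embedding and sections kept frozen until rapid dehydration, since that handling, carefully optimized, can retain tdTomato and, more diffusely, EGFP. But I'm selecting on branches. I'll inject eNpHR3.0-YFP on both sides, aiming to label about 10% of granule cells.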